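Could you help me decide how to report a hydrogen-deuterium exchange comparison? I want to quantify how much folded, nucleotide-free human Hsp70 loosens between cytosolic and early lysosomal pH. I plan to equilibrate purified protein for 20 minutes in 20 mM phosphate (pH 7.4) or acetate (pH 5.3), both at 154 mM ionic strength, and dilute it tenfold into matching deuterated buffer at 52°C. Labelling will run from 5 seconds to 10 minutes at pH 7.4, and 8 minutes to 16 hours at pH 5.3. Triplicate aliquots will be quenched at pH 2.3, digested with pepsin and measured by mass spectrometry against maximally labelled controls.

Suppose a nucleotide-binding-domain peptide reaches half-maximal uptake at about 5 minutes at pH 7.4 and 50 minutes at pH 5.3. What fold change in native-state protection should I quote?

Let's start with the arithmetic. Amide exchange is base-catalysed here, so dropping 2.1 pH units slows the chemistry about 126-fold. Our peptide slows only tenfold, which would suggest roughly 13-fold less protection. That calculation needs a folded protein that opens and recloses many times before exchanging.

Do we have one? Without nucleotide, human Hsp70's nucleotide-binding domain melts at roughly the mid-40s °C near neutral pH, and acid is likely to destabilise it further. We are labelling at 52°C, where it should unfold and tend to aggregate. The obvious worry is irreversible unfolding during 16 hours at pH 5.3, and even a few percent lost per minute would account for our 50-minute half-time. At this temperature that is entirely plausible, and the pH 7.4 reference is compromised too.

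Could the slow uptake reassure us? An exposed amide would exchange in well under a second at pH 7.4, so something protects this peptide. However, residual structure or aggregates can do that, and the half-time could also reflect the rate of unfolding. Neither warrants the 126-fold correction as a measure of native stability, and maximally labelled controls only correct for back-exchange.

So we should quote no native-state fold change from these data, only tenfold slower uptake at 52°C under denaturing conditions. Let's measure melting curves in both deuterated buffers and repeat well below the lower transition, probably at 20–25°C, with longer labelling. We should confirm that the protein stays folded and unaggregated through the longest incubation, and that the isotope envelopes are unimodal, before applying the pH correction.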